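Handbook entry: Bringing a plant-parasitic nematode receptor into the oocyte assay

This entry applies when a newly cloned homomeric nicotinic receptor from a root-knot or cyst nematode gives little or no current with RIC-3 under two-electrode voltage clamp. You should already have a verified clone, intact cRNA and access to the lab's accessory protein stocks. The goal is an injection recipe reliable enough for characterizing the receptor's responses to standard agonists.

1. Prepare a baseline of receptor plus RIC-3, and inject a proven related receptor in parallel. These let you measure improvement and recognize a poor oocyte batch.

2. Add NRA-2, NRA-4 and EMC-6 to the baseline in three separate groups. This step matters most. Their benefits do not sum, and mixing useful helpers can erase the current, even with the two NRA proteins. Never discard a candidate because a mixture containing it failed. Leave UNC-50, UNC-74, EAT-18 and MOLO-1 for later, as they are less promising.

3. Use 12.5 ng of each cRNA in 50 nL, and challenge 12 to 15 oocytes per group with 100 µM acetylcholine. You need this many because responses may be scattered and only tens of nanoamperes in size.

4. Record the groups side by side through day three or later. A slow receptor can double its current between days two and three.

5. Retest the leading group in a new batch. NRA-2 has the strongest support, but the guidance comes largely from one filarial receptor and may not transfer to your species.

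6. Extend the confirmed recipe by one protein at a time, retaining each only if current rises. Try pairs if no single addition works, since combinations do sometimes help. Equalize total RNA with an unrelated cRNA, because a loss could reflect either disturbed assembly or overloaded translation.

7. If responses cannot support a concentration-response curve, replace the large intracellular loop with that of a well-expressing relative and return to step 1. This can raise current severalfold.

8. If you use a chimera, build the reverse swap and compare it with the well-expressing parent. The loop can alter EC50, Hill slope and relative agonist responses, so report chimera pharmacology as approximate.

Do not use this procedure to dismantle established sets, such as RIC-3, UNC-50 and UNC-74 for heteromeric levamisole receptors.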